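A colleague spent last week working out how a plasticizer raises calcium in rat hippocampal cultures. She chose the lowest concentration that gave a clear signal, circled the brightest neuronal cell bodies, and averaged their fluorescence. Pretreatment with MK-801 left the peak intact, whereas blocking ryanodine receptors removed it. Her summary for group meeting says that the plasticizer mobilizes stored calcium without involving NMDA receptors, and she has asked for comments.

Most people would begin with the same two inhibitors and the same circles, and would feel reassured when the answers matched. However, both answers describe the soma, which is rich in ryanodine-sensitive stores. Considerable NMDA receptor entry can go unseen there. For now, her summary should say that the somatic response requires stores and that receptor involvement elsewhere is unresolved.

The main repair is to change what she measures. She should outline neurites, somata and total cellular area by fixed rules on baseline images, and verify an NMDA response in each. Neurites need their own trace because bright somata swamp an average. After background subtraction, she should compare change over baseline at about one and five minutes, since block may emerge late.

She also needs higher concentrations, each tested with either blocker treatment, both and neither.

Dendrites are only the probable site of entry, so any negative result needs a ten-minute ⁴⁵Ca uptake assay with vehicle and blocker-only controls. Evoked uptake that MK-801 prevents would overturn her claim about NMDA receptors.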